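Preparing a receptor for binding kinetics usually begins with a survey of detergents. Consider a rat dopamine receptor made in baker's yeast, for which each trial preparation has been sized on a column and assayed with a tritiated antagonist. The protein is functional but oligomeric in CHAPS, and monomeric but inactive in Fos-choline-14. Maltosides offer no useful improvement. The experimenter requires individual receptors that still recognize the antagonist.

Add a little CHAPS to Fos-choline-14, and never let it outweigh Fos-choline-14 during purification. Solubilize in 0.25% Fos-choline-14 with 0.1% CHAPS (w/v), and perform all chromatography in 0.1% of each. CHAPS protects binding even at a fifth of its critical micelle concentration, because its partner provides the micelles. A CHAPS-rich blend seems gentler, but it restores the oligomers that the blend was meant to remove. Since this recipe is established only for melatonin receptor MT1, confirm that the monomer fraction of any other receptor binds ligand.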